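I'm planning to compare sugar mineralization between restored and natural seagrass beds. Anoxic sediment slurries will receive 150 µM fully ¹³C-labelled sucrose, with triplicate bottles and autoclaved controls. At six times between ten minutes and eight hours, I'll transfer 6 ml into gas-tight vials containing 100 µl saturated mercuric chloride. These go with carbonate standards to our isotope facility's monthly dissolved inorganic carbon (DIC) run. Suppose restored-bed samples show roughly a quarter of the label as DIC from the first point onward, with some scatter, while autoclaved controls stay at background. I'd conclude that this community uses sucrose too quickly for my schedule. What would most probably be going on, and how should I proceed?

Sucrose at 150 µM supplies 1.8 mM carbon, so a quarter represents about 450 µM DIC. Producing that within ten minutes would be extraordinary for an anoxic slurry, especially if nothing further happened for eight hours. Rapid uptake is possible, but such extensive mineralization suggests that the samples all had much longer to react.

Background values in autoclaved controls argue against contaminated tracer or abiotic conversion. They do not test the stopping method, however, because their organisms were already dead. Live samples wait up to a month for analysis, and any activity surviving in the vials would erase the differences between sampling times.

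Saturated mercuric chloride is roughly 0.27 M, giving about 4 mM after dilution. That is ample for seawater, but anoxic seagrass sediment contains dissolved sulfide, iron sulfides and organic matter that can precipitate or bind mercury. Their combined capacity could exceed the dose, leaving cells alive. Fermenting sugar to acetate releases up to a third of its carbon as carbon dioxide, so a plateau near a quarter fits fermentation running to completion during storage.

Failed preservation is therefore the most probable explanation, although the plateau alone does not prove it. Faster sampling would probably reproduce the same flat line, and these values should not be used to compare beds.

Keep the schedule, but separate the water from the sediment immediately at each time point, passing it through a 0.2 µm filter with minimal air contact into the preserved gas-tight vials. Before the main comparison, validate this by adding labelled sucrose after the stop to both filtered samples and mercury-treated live slurry, then storing them for the usual month. Labelled DIC appearing only in the slurry would confirm the diagnosis and support the revised method.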